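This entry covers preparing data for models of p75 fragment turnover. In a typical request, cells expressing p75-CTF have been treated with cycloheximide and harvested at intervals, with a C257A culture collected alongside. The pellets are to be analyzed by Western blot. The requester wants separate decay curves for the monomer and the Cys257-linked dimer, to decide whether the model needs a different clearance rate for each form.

The usual way to preserve a disulfide-linked dimer is to leave reductant out, but p75-CTF prepared that way can smear and yield little monomer. The missing material is probably aggregated. Because the loss is unknown and need not be constant over a chase, it can distort the fitted rates.

1. Lyse the pellets cold with protease inhibitors and 10 mM iodoacetamide. This limits degradation and new disulfides, but may not stop smearing.
2. **Make the SDS sample buffer with 1% β-mercaptoethanol, about 140 mM.** This is the decisive step, because the transmembrane dimer tolerates enough reductant to clear the smear. Standard 5% buffer risks breaking it. Equimolar DTT is unsuitable, since even 20 mM can reduce purified dimers.
3. Test a spare lysate at 0%, 1% and 5% before committing the series. The recommended value comes from one laboratory without a reported titration. Leave empty lanes between conditions, since reductant spreads. Decrease the concentration if the dimer vanishes, or increase it slightly if smear remains.
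4. Use the chosen buffer, the same heating and the same waiting time for every time point. Otherwise, uneven reduction could be mistaken for turnover.
5. Probe for the intracellular domain, which both forms retain. Measure monomer around 25–30 kDa and dimer around 50 kDa.
6. Verify the upper band by its collapse on full reduction and its absence from C257A. If it is faint, accumulate dimers in a separate culture with 10 µM compound E for 16 hours. Keep this positive control out of the fit, because γ-secretase inhibition alters turnover.
7. Normalize each band for loading and then to its own time-zero value. Supply these relative curves with the actual reductant concentration, and tell the modeler that the bands do not give absolute cellular proportions.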